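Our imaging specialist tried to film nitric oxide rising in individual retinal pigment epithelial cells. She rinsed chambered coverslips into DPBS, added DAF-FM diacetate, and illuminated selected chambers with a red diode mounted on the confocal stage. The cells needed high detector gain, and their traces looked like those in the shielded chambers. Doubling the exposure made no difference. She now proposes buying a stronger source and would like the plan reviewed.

Hold the purchase until the cells have been tested with fuel. Rinsing into DPBS removed their respiratory substrate, which can cut baseline fluorescence by more than half and abolish the light response. A microscope is as vulnerable to this as a plate reader, and more light is unlikely to help. The choice of fuel matters too: pyruvate supports a rise on the order of 15%, while succinate can turn it into a decline.

I would proceed in this order.

1. Keep the chambers at 37°C in DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate throughout illumination. Do not count on glucose or arginine to do the same job.
2. In one session, image pyruvate, bare DPBS and any other fuel of interest, each with a shielded sham on the same slide. Fix the gain and keep scanning minimal. Plan replicate numbers and the expected direction from whichever buffer will be used afterward.
3. At every time point, compute 100 × (exposed − sham)/sham within each buffer. Plot raw intensities as well, since dim controls exaggerate percentages.
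4. Only then vary dose, changing duration at a single irradiance. A reasonable start is 635 nm at 0.8 mW/cm² for 60 minutes, with little gain expected beyond about 3 J/cm².
5. Collect frames as soon as exposure ends and for several hours more. An early dip may give way to a rebound around 90 minutes. Take production rates from the slopes, because the dye's signal is cumulative.
6. Verify the signal with a nitric oxide scavenger and an illuminated chamber holding dye but no cells.

These expectations derive from just one cell line, wavelength and probe, and why the fuels differ is unsettled. Her own chambers should decide the matter, and the outcome may not extend to full medium or tissue.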